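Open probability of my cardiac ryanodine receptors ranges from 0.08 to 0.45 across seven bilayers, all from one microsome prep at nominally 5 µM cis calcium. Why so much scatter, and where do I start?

My best bet is real variation between channels, amplified by working at 5 µM calcium, on the steep part of the RyR2 activation curve. Channels from one prep differ in phosphorylation, oxidation and bound partners such as FKBP12.6 and calsequestrin, so your range is not unusual. I would still start with the calcium, because it is the easiest thing to fix.

- Free calcium may differ between chambers. Contamination alone can contribute several micromolar, and leftover fusion calcium adds more. Perfuse the cis side with about ten volumes from one batch buffered with 1 mM HEDTA or dibromo-BAPTA, checked with a calcium electrode. EGTA buffers poorly at 5 µM and is very sensitive to pH.
- Your records may be too short. RyR2 switches between low and high activity modes, so collect at least three to five minutes and plot Po in ten-second bins. If single channels wander across the whole range, record for longer.
- Some bilayers may contain a second channel, inflating apparent Po. Count levels under strong activation at the end, and perfuse promptly after fusion to prevent more incorporations.
- Other conditions may vary. Keep luminal calcium, ATP, magnesium, pH and voltage identical, and use the same filter setting, since brief openings are easily lost.

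Check your existing traces for mode switching and double openings first. Then take each new channel through about 0.1, 1, 5, 10 and 100 µM buffered calcium, returning to 5 µM to check for rundown. If the spread at 5 µM collapses, the solutions were responsible. If each channel has a reproducible curve with its own midpoint or maximum, the channels really differ. Convergence after 1 to 2 mM DTT would implicate oxidation.

If the spread persists, use each channel as its own control, show the individual points, and confirm your main result in at least two more preps.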